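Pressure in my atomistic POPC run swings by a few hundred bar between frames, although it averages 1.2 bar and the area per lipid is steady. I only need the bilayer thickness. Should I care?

No, swings of a few hundred bar are normal for an atomistic bilayer, and you can go ahead and measure the thickness. Instantaneous pressure is calculated from large terms that nearly cancel, and in a small box of almost incompressible liquid, tiny movements change it enormously. The fluctuations shrink only with the square root of system size. An average of 1.2 bar is effectively on a 1 bar target, and your steady area per lipid is the more useful sign that the membrane has settled.

For the thickness, discard the initial stretch in which the area was still relaxing and analyse the rest, ideally 100 ns or more. In each frame, take the mean height of the phosphorus atoms in each leaflet and subtract one from the other. Centre the bilayer in the box first, because a membrane split across the periodic boundary can give you the thickness of the water layer instead. Estimate the uncertainty from about five blocks of at least 20 ns each, since neighbouring frames are correlated.

Near 300 to 310 K, expect a phosphorus to phosphorus distance of roughly 3.8 to 3.9 nm, with an area per lipid of about 0.63 to 0.68 nm², depending on the force field.

If you are comparing with experiment, match the definition. The peak separation in an electron density profile corresponds to the X-ray headgroup spacing, around 3.7 nm, whereas the hydrocarbon thickness relevant to protein matching is nearer 2.9 nm. State which one you report.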